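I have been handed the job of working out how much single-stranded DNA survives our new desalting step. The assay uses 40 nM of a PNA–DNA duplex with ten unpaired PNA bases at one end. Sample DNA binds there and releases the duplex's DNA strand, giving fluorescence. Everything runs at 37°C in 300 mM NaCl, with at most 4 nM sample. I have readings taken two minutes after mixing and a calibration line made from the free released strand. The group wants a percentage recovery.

The obvious move is to convert those readings straight into concentrations, since an all-DNA reaction at 10⁶ M⁻¹s⁻¹ would be 99% complete. But my input has to displace DNA from PNA, which is much slower. Even with ten toehold bases, 10⁵ M⁻¹s⁻¹ is optimistic.

The completed fraction is 1 − exp(−kRt), where R is the reporter concentration. At two minutes, that gives 38% for 10⁵ and 13% for a cautious 3 × 10⁴. I would be blaming the desalting for DNA that simply had not reacted yet.

So I need new readings. I will keep all ten bases, because the rate is still climbing beyond six. From t90 ≈ 2.3/(kR), I expect 90% signal in roughly 10 to 32 minutes. Those constants rest on one sequence family, so I will follow a known input every 20 seconds for 90 minutes, fit an exponential and check its plateau against the calibration line. Then I will read samples from before and after desalting at five fitted time constants, subtract blanks, correct for volume and take their ratio.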